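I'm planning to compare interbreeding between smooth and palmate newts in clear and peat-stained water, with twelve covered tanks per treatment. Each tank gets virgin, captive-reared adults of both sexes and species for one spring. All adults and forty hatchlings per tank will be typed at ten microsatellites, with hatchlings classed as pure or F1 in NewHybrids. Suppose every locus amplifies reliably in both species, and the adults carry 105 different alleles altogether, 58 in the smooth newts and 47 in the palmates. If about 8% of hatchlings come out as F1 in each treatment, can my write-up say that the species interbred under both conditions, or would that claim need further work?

The claim requires that the F1 assignments be real and that the matings occurred in the experimental tanks.

The first risk is misclassification, since ten microsatellites can leave pure and hybrid offspring hard to separate when species share alleles. Here, however, 58 + 47 = 105, exactly the total number of different alleles, so none is shared. Because every possible parent is typed, all ten loci are fully diagnostic within the experiment. A pure hatchling carries alleles from only one species, whereas an F1 carries one smooth and one palmate allele at every locus. An occasional mutation or scoring error cannot turn one pattern into the other. Null alleles would tend to hide hybrids, and reliable amplification makes them a minor concern anyway.

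Mixed DNA from two pure hatchlings could put both species' alleles in one sample. With about five or six alleles per locus in each species, though, such mixtures would usually show three or four alleles at several loci and would be evident during routine scoring. Moreover, twelve tanks of forty give 480 hatchlings per treatment, so 8% represents about 38 F1s in each, far too many to attribute to the odd mislabelled tube.

The remaining risk is that mating happened elsewhere. Female newts store sperm, but these enter as virgins, and the covers keep out wild newts and prevent movement between treatments. The hybrids could be siblings from only a few females, which would matter when comparing rates between treatments. It does not affect whether interbreeding occurred, since one successful cross in each condition establishes that.

There is no appreciable risk that such a result would be spurious. The write-up can say that the species interbred in both clear and peat-stained water under these tank conditions, without further work.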